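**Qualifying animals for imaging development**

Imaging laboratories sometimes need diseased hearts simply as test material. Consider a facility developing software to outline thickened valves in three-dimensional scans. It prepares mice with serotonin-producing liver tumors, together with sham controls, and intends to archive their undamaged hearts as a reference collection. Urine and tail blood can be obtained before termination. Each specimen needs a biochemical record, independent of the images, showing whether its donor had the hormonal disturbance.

The most useful record is the logarithm of the urinary serotonin-to-creatinine ratio. Clinical practice would suggest the metabolite 5-HIAA, but mice can develop substantial right-sided valve disease with little change in that marker. An archive labeled by 5-HIAA could thus list affected donors as negative. Diversion of serotonin into glucuronidation may be responsible, although this has not been established.

Tail blood can also miss the excess, probably because it has already passed through the lungs. Drawing from the right ventricle endangers the specimen.

Begin with roughly ten animals for every seven complete records required. House them singly in metabolic cages for the 24 hours preceding termination, and freeze the urine without delay. For analysis, thaw it, clarify it at 2,000 × g for ten minutes at 4°C, and adjust it to pH 2–3.

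Determine unconjugated serotonin using C18 HPLC, an electrochemical detector and standards spanning 50–5,000 nM. LC-MS/MS with deuterated serotonin is a reasonable alternative. Only traces are present, so the working dilution and quantification limit should be established beforehand in sham urine. Assay creatinine in the same specimen and calculate:

**Index = ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]**

Interpret the index against shams raised alongside the tumor group. A difference of one unit represents about a 2.7-fold change. Graph it against manually measured tricuspid and pulmonary volumes, and verify that the mitral and aortic valves are unaffected. Any threshold for labeling donors must come from local controls and be validated in a fresh cohort.

Support for this index is confined to a narrow set of conditions, and results elsewhere have been mixed. A facility should therefore measure both serotonin and 5-HIAA in its first animals and see which agrees with the anatomy. Agreement across pooled tumor and sham groups does not by itself demonstrate a dose response.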